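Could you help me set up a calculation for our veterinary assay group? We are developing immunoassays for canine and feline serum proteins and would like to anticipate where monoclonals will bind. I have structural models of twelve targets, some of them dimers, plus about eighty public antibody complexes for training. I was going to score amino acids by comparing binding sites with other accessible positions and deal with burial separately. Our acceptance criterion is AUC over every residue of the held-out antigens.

I would change one thing before you start: let the comparison group contain all non-epitope residues, including the buried ones. Your criterion rewards telling outside from inside, and local amino acid composition is good at that. An accessible-only reference largely erases this signal, and modelling burial afterwards will not bring all of it back.

1. Split the complexes by homology, and do all fitting within the training folds.

2. Define epitopes by a 4 Å contact distance. With redundancy weights and pseudocounts, compute L(a) = log[frequency of a in epitopes/frequency of a in all remaining residues].

3. Remove the antibodies but keep biological assemblies intact, including your dimers.

4. Around each residue, add up L × (1 − 0.8d/k) for Cα distances d up to k. Try radii from 4 to 28 Å.

5. Blend in exposure with a tuned weight, starting with the negated neighbour count in the side-chain half-sphere. Expect only a small gain.

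If you later decide to rank exposed positions alone, the better background is an open question. In that case, test both tables using surface-only AUC.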